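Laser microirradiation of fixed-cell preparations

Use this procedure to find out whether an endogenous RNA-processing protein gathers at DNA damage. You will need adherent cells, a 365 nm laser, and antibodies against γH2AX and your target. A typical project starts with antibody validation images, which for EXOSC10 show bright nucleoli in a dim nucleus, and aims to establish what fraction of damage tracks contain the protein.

Most people simply sensitize, irradiate and stain. That tends to undercount recruitment, because nucleoli dominate the image and probably leave little protein free to move. Release the protein first.

1. Add 10 µM BrdU overnight to sensitize the DNA.
2. **Add 40 nM actinomycin D one hour before irradiation**, and keep it in the imaging medium. This preferentially inhibits RNA polymerase I, moving EXOSC10 into the nucleoplasm. Keep the dose low, because inhibiting polymerase II impairs recruitment.
3. Irradiate, fix at 30 minutes and co-stain for γH2AX, which locates the damage.
4. Score the percentage of γH2AX stripes containing your protein in 20–30 cells per preparation, across three experiments. Match the release between conditions, since it affects detection.
5. Include drug-only cells to check redistribution and background γH2AX, and an irradiated drug-free dish to see what the drug changes.

The evidence is qualitative and limited to EXOSC10 in HeLa, so pilot other proteins and titrate other lines. The drug stresses nucleoli and may alter kinetics, so omit it from repair, RPA and RAD51 assays.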